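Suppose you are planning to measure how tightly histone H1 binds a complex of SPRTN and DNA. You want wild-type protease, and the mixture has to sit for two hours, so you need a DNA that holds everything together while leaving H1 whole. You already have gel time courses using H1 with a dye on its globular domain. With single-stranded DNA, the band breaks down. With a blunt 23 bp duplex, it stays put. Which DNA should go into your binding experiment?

You are tempted by the duplex, but you could end up measuring the affinity of a shortened histone. Short blunt duplexes activate SPRTN to trim about 2 kDa off H1's C-terminus. Your dye rides along on the remaining nine tenths, which can run with uncut protein.

So before you titrate anything, move the dye to a cysteine at the very tip of the C-terminal tail, and clean away the free dye. Incubate for two hours in your actual binding buffer, since salt matters, alongside mixtures lacking DNA or enzyme. Run the time points on Tris-Tricine, keep the front on the gel, and scan before you stain.

Now look at the bottom of the lane. Is a tiny peptide building up beyond the controls while the top band dims? Then your ligand is being cut during the measurement. In that case, switch to catalytically inactive SPRTN, verify in the same way that H1 survives, and report the affinity as belonging to that variant.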